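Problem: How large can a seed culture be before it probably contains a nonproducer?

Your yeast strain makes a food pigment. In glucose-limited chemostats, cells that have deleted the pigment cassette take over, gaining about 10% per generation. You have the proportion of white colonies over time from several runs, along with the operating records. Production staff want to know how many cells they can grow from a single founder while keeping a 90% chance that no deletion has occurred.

Solution: Growing N cells takes about N divisions, so the chance of no deletion is exp(−μN), where μ is the rate per division. The limit is therefore N ≈ 0.105/μ.

Get μ from a model of the chemostat itself. With selection this strong, expect a standard Wright–Fisher fit to give a rate about three to five times too high, making your limit needlessly small. Its credible interval can miss the truth even with the right effective population size. Neither a close fit nor a matching competition assay will warn you, because the rate absorbs timing errors while fitness stays correct.

1. For producers, nonproducers and other beneficial mutants, set growth to gᵢ = rᵢS/(S + k) and density change to dxᵢ/dt = xᵢ(gᵢ − D). Glucose follows dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. Supply maximum growth rates r, half-saturation constant k, dilution rate D, feed concentration S₀ and yield Y. Use s = ln(2) × (r_nonproducer/r_producer − 1).

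2. Step forward from inoculation with Poisson divisions, washouts and mutations over short intervals. Count generations of ln(2)/D from the same moment as your records.

3. Train a neural posterior estimator, ideally a spline flow, on 10,000–100,000 simulations with wide log-uniform priors. Confirm that fresh training sets agree.

4. Fit runs individually, trimming to the first sweep if later dips spoil the early fit. Try different rates and effects for competing mutants.

5. To keep using Wright–Fisher, fit both models to chemostat simulations with known, nearby parameters. Check interval coverage and divide by the measured overestimate.

6. If you cannot simulate, divide the Wright–Fisher rate by four, its lower bound by five and its upper bound by three. Label this approximate, since support for these factors is narrow.

7. Calculate N and its range. The rate is model-dependent and may differ under seed conditions, so check it with a fluctuation assay before relaxing an existing limit.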